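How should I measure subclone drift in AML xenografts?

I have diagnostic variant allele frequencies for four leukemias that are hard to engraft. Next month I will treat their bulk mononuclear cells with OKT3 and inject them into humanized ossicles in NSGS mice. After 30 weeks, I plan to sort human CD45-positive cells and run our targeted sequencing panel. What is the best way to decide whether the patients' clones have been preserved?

Best answer: Fix the transplant first by giving those cells intravenously. After injection into ossicles, OKT3-treated T cells can still expand, particularly alongside a feeble leukemia. Graft-versus-host disease may then end the experiment months early. T cells would also enter your CD45 sort and dilute leukemia-specific variants, imitating clone loss. You sacrifice little by using a vein, as AML finds established ossicles even in unirradiated mice.

Use ossicles aged 4–8 weeks. Mix in 1 µg OKT3 per million cells, wait 15–30 minutes, and inject 0.4–1.0 million cells per animal without washing. If you must inject locally, remove T cells physically or purify blasts beforehand.

At harvest, keep each ossicle and the mouse marrow separate, even when blood is negative. Sort CD3-negative human blasts and confirm the patient's mutations. Compare allele frequencies with the input, accounting for its blast fraction, and across replicate mice.

The route effect has a small evidence base, and labs disagree about it. Check yours through regular weighing and monthly blood staining, treating 1% or more human CD3-positive cells as a warning.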